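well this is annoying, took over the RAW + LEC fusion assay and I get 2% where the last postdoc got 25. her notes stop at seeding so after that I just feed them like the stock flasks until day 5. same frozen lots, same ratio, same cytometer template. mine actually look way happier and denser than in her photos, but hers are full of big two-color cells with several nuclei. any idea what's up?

My bet is that you're feeding them serum and she took it away after seeding. RAW cells and LECs fuse poorly in 10% FBS and much more readily without it, possibly as a stress response. Serum also keeps RAW cells dividing, which dilutes the hybrids. That fits your denser cultures, and her photos suggest real fusion.

Let them attach overnight in DMEM with 5% FBS, wash three times with DPBS, then switch to serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA for five days. If it yellows, replace half with the same medium.

Seed one batch in triplicate and compare this with your usual feeding and with no changes, in case she simply left them alone. Image and run them on days 3 and 5 with a viability dye and a control mixed at harvest, since hungry cultures give more false double positives. Look for both colors throughout the cell and several intact nuclei to exclude engulfment. Count hybrids per well too, because similar numbers with different percentages would mean you're mainly diluting them.

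RAW cells don't need a stimulus such as LPS for this. If her notes only give the ratio, try half your seeding density as well. It's also worth messaging her to ask what happened after seeding.

Check the wells after harvesting, as big fused cells cling and are easily left behind. If nothing restores fusion, thaw fresh RAW cells, test for mycoplasma and check whether the serum lot has changed.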